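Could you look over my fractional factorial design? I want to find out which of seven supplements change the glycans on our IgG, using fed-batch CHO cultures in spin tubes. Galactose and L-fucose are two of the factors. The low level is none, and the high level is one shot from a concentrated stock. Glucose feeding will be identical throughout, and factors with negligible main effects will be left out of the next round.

Add replicated tubes in which each sugar replaces part of every glucose feed, halving down from 83.3% galactose or 66.6% fucose, with glucose supplying the remainder. Record whether you use mass or moles. Both sugars can seem inert on top of full glucose yet work this way, so your design could eliminate useful factors. That contrast comes from one line in plates, and labs report differing results, so run these tubes alongside your single-shot and glucose-only conditions. Include titer, which high fucose reduces. Eliminate either sugar only if both regimens fail.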